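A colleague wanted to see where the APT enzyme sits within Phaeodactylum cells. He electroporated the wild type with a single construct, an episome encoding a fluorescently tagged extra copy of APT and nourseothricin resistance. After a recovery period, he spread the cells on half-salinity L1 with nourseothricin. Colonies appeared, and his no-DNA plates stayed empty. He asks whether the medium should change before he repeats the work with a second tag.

Keep the same antibiotic agar for the second tag. Extra adenine, at 5 µg/ml, earns its place when cells that have just lost both APT alleles are being recovered on 10 µM 2-fluoroadenine, where omitting it sacrifices colonies. This project involves the same gene, but the construct adds a copy and disrupts nothing, and the selecting agent is nourseothricin. These transformants have working APT, so adenine could simply inhibit them. His routine was appropriate, and he can go on to restreak colonies and check their fluorescence.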